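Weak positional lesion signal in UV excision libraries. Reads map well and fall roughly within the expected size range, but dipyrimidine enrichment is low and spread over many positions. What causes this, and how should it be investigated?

The likeliest cause is that the reads are out of register, through either the plotting or the trimming. Excision products vary in length, and the lesion sits at a more consistent distance from the 3′ end, so pooling lengths and counting from the 5′ end smears the peak.

Start with the trimmed FASTQ. Split reads by length, align them at their 3′ ends, and plot each dipyrimidine separately. In human XR-seq, reads of about 24 to 30 nt should show a clear peak roughly 5 to 8 nt from that end. Run a published dataset through the same pipeline as a control.

- If the FASTQ peak is sharp, the fault is downstream. Check length pooling, strand-aware sequence extraction and soft clipping, and use end-to-end alignment.
- If the peak is displaced or split, inspect the trimming. Leftover adapter or UMI bases shift it, while quality trimming moves ends variably. Reprocess with only adapter and UMI removal.
- If longer reads look good but shorter ones are diffuse, suspect partial degradation. Analyse the full-length class, and next time harvest earlier, keep lysates cold, or enrich primary products by TFIIH immunoprecipitation. PCR mispriming on adapter-like insert bases can also shorten reads. If the three genomic bases just past their 3′ ends match your 3′ adapter's start far more often than chance, discard reads with that flank at every length.
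- If enrichment is weak at every length, background DNA fragments are probably diluting the signal, since these also map well. Check for dying cells, tighten the lesion immunoprecipitation washes, and include an unirradiated control, which should yield very little library.
- If the background persists despite clean pulldowns, check lesion reversal. Poor photolyase activity lets undamaged contaminants amplify preferentially. Compare treated and untreated aliquots by qPCR, and check the enzyme and lamp if treatment makes little difference.

For CPDs at early times, transcribed-strand bias in active genes is a useful independent check. If it is present, filtering by length and dipyrimidine position may rescue regional analyses, although the filtered motif no longer validates anything. If both signatures are absent, remake the libraries.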